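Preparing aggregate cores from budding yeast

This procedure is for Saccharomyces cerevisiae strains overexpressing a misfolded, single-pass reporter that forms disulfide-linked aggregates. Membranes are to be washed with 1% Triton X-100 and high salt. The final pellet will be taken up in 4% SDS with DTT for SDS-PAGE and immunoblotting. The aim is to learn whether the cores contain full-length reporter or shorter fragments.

Triton washing causes trouble when such aggregates must later dissolve in urea, thiourea, CHAPS and DTT for isoelectric focusing. They grow larger during the washes and resist that mixture. Here the pellet goes into SDS with reductant, which still dissolves them, so carry out the usual enrichment.

1. Lyse the cells cold with protease inhibitors. This limits cleavage during handling, which could be mistaken for fragments made in the cell.
2. Clear unbroken cells at low speed, then pellet the membranes to separate them from the cytosol.
3. Resuspend in buffer containing 1% Triton X-100 and spin again. The detergent removes lipids and many host membrane proteins.
4. Repeat with high salt added, to release proteins held by ionic interactions.
5. Rinse in low-salt buffer, because leftover salt distorts gel lanes.
6. Dissolve the pellet in the 4% SDS sample buffer with DTT. SDS unfolds the chains while DTT breaks the disulfides between them.
7. Run the gel with size markers and blot for the reporter to distinguish intact protein from fragments.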